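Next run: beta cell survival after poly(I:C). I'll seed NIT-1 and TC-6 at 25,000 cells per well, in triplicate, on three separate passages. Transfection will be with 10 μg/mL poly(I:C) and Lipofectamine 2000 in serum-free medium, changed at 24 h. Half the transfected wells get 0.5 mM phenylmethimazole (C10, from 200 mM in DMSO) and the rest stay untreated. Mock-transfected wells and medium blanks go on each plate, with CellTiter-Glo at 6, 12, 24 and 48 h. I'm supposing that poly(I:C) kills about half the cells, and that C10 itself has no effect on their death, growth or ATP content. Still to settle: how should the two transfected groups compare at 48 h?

Diluting C10 from 200 mM to 0.5 mM adds 0.25% DMSO, roughly 35 mM, which the untreated wells lack. Solvent could alter survival or transfection, but substantial toxicity generally needs around 1% or more, so any shift here should be small.

Crowding or assay saturation could distort the comparison. Assuming 96-well plates and doubling times of roughly two days, however, mock wells should reach at most about 50,000 cells, probably fewer after a serum-free day. Transfected wells would hold about half that, within the usual CellTiter-Glo range, and the 24 h change replenishes nutrients. ATP from dead cells decays far faster than the experiment runs.

C10 might also inhibit luciferase directly, but nothing given suggests this, and the assay is fairly resistant to interference. Unless C10 is replenished, the medium change also removes most of it before the final reading.

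On the stated assumptions, the two transfected groups should be about equal at 48 h, each giving roughly half the blank-subtracted mock signal in both lines. Adding 0.25% DMSO to the untreated wells would match them properly, but is unlikely to change that outcome.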